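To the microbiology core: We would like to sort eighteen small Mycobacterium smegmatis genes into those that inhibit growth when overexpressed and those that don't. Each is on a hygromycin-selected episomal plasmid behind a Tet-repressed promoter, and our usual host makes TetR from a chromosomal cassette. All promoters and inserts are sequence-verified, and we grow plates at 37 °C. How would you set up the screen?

Cloning errors would ordinarily be our first concern, but your sequencing disposes of those. We are more interested in your negative list, since each entry will depend on how hard the gene was tested. An effect that needs a minimum amount of something vanishes below that amount, so weak and inactive look identical. In fission yeast, a lightly phosphorylated mutant of the kinase Chk1 can look unmodified on a routine blot, and show its phosphate only after enrichment and more specific detection.

For you, the limiting amount is protein per cell. If switching a gene on yields too little, a real inhibitor will be listed as harmless.

Anhydrotetracycline (ATc) does not always lift TetR repression fully, even with extra inducer or less repressor, so we would test every gene two ways. Spot your usual host's transformants on 0 to 50 ng/mL ATc. Also electroporate equal amounts of each plasmid into one batch of cells lacking TetR, including empty vector, a known inhibitor and a no-DNA control. Normal yields from the same preparations in your usual host, without ATc, will exclude poor DNA. Without TetR, expect inhibitors to give at least 1,000-fold fewer colonies per microgram than empty vector, while other genes may drop about tenfold. Start with a hundredfold cutoff, and call a gene inhibitory if either test is reproducibly positive.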